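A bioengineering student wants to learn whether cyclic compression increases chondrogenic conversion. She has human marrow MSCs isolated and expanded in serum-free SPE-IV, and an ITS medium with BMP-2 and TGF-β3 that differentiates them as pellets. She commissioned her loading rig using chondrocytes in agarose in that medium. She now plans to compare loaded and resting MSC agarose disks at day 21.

**1. What could spoil the comparison even if the rig works perfectly?**

The MSCs could die in both groups by about day 10. Pellet medium does not reliably sustain these cells in agarose, although chondrocytes survive in it. Any apparent loading effect might then reflect which cells survived.

**2. What should she change?**

She should add 5% SPE-IV to both groups' induction medium at every feed, which supports viability and permits differentiation. ITS+ is not a proven replacement, because the protective ingredient is unknown. As the evidence comes from just one laboratory, she should first culture resting disks with and without SPE-IV and compare live/dead staining in undigested gels around day 10.

**3. How should she then measure the effect of compression?**

She should release the cells with agarase, apply a fixable viability dye, fix, permeabilize and stain procollagen IIB. She can then compare positive fractions among live cells by flow cytometry. Release may itself kill cells, so survival under loading needs checking in undigested disks.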